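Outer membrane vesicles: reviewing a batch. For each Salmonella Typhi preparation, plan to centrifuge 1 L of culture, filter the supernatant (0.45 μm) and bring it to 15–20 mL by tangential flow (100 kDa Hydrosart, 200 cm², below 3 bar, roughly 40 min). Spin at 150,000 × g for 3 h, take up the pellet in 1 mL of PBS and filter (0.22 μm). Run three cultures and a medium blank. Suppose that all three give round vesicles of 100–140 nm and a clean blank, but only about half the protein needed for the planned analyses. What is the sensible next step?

A low yield raises the question of whether recirculation is breaking vesicles or losing them on the cassette. These conditions make a large loss unlikely. Vesicles of 100–140 nm are roughly ten times wider than the pores of a 100 kDa membrane, Hydrosart binds little protein, and such small vesicles tolerate 40 minutes of ordinary low-pressure pumping well. Cross-flow also sweeps the surface, so dead-end filtration would, if anything, pack more material against the membrane. To explain the shortfall, the cassette would have to remove half the product, and nothing here points to that. All three cultures give round particles of the expected size, and the clean blank shows that they do not come from the medium or equipment.

The preparation is reproducible, and a litre simply supplies too little for these analyses. Keep the method and process about 2–2.5 L per replicate, allowing roughly 80–100 minutes for concentration or pooling parallel runs. Take up each replicate in 1 mL of PBS as before, keeping the three separate.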